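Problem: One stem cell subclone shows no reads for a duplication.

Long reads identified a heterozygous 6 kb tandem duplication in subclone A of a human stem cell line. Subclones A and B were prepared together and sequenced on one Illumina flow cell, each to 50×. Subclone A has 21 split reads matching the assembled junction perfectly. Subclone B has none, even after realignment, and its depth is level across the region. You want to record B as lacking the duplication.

The usual approach is to take missing split reads at face value, as meaning that the sample has no novel junction. Its weakness is that many real, distinctive duplication junctions receive almost no correctly sequenced Illumina reads. When a known carrier lacks support, you must measure junction distinctiveness and error-free junction coverage on an accurate allele before explaining the gap.

Here, the known carrier has 21 perfect split reads, close to the roughly 25 expected for one allele before errors. This junction is evidently both recognizable and well sequenced under the conditions used for B. A similar yield should have appeared if B carried the same allele, so the ordinary reading is sound.

To close the issue, complete the routine sample identity check and record B as negative for this duplication. Enter the junction counts for both subclones, naming A as the positive control, and cite the level depth in B as agreeing evidence. As with any call at this depth, a small subpopulation of carrier cells is not excluded. No additional assembly or simulation is needed.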